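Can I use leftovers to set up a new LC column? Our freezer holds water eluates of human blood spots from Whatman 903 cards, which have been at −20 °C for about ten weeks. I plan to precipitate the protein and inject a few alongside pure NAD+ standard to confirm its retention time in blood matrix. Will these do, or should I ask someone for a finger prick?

Ten weeks frozen in water, from untreated cards, would rule these out for measuring anyone's NAD+. Such eluates come to read roughly one and a half to almost three times too high, which is why quantitative samples get two volumes of acetonitrile before freezing. You only need to know when the peak comes off the column, however, and that does not depend on the original concentration. Prepare the leftovers as usual, match the injection solvent to your standard's, and compare the retention times. Skip the finger prick and use the old tubes.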